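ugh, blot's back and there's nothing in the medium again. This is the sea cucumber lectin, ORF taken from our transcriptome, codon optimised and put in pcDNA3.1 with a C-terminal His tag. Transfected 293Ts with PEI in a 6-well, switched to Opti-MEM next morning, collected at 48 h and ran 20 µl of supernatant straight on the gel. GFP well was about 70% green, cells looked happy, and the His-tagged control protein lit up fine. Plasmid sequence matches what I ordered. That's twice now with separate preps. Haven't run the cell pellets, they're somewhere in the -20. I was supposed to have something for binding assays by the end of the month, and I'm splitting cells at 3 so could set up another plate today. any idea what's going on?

My first suspect is a missing or poorly working signal peptide, leaving the lectin inside the cells. Transcriptome ORFs are often truncated at the 5′ end or start at the wrong methionine, and matching your order wouldn't catch that. Before 3, put the exact encoded protein through SignalP and Phobius and align its N-terminus with full-length homologs. If they have a leader that yours lacks, you need to reclone. If yours starts earlier than theirs, the extra residues may be burying a real leader, which Phobius can mistake for a transmembrane helix. Trim to the nearest methionine before that helix and rerun, and if a signal peptide appears, reclone from there. If it's a galectin, having no leader is normal, and I'd purify it from lysate or E. coli.

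Next likeliest is that it's secreted but too dilute, since 20 µl is only about 1% of the well. It could also be misfolded and held in the ER, or stuck to cell surface glycans. Poor expression or a clipped tag comes last.

Dig out those pellets, because they are the quickest way to narrow this down. Run them reduced, including the insoluble fraction, alongside 1 ml of medium concentrated by TCA precipitation if you kept any. A band in concentrated medium means you mainly need to scale up. A band only in the cells points to the leader, folding or surface binding. Nothing in either suggests poor expression, degradation or tag loss.

Do seed another plate today, with three lectin wells and a GFP control. Harvest cells and medium from one at 72 hours. Move the second to 32 °C the day after transfection to help folding, and collect on day five. Rinse the third at 72 hours, incubate for 15 minutes with 100 mM of its likely sugar (or 5 mM EDTA for a C-type lectin), and blot the concentrated wash.

Given your deadline, I'd also order the mature sequence behind an Ig kappa leader as soon as you've checked the start. An Fc fusion is a good backup, since it often improves yield and adds avidity for binding assays. Opti-MEM can interfere with nickel capture, so buffer exchange before purifying the His version.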